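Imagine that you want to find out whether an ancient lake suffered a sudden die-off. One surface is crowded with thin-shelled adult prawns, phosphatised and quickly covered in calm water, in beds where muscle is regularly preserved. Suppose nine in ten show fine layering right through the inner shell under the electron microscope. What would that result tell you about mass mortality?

By itself, it would not tell you that anything died. You may remember from lobsters that a laminated endocuticle points to a corpse. But a thin-shelled prawn can leave those laminae, even the delicate inner ones, in a shell it swims away from. Perhaps these animals resorbed less before moulting, or perhaps slight losses escape us on broken surfaces. We have only qualitative evidence, from one freshwater species, but that is enough to put your die-off at risk of being a heap of moults.

So go back and look inside each body for muscle. Where you find it, count a carcass. Where there is only cuticle, write "probable moult". You may say that because these beds regularly preserve muscle, and you say "probable" because muscle can rot or fail to mineralise. With calm water and quick covering, an articulated body missing its carapace adds support.

This sorting is workable, though we don't know its error rate. Set aside anything for which layering is your only evidence, and argue for or against a die-off from the muscle-bearing animals.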